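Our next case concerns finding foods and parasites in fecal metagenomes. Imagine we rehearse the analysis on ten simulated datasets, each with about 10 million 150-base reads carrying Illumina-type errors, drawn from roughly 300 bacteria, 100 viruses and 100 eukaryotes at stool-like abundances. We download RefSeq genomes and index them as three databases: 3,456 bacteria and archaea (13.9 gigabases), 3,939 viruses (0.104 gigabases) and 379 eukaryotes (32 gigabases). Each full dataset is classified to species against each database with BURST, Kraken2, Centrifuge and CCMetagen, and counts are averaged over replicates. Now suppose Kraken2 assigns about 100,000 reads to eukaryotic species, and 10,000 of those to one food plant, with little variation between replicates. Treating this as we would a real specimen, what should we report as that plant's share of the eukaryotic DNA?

The tempting calculation is 10,000 over 100,000, or 10%. Let's suppose that turns out badly wrong despite tight replicates, and work backwards.

We gave every read to the eukaryotic database on its own, so bacterial reads had no bacterial genomes competing for them. Eukaryotic assemblies can contain bacterial contamination, and plants also carry organelle sequences with bacterial ancestry. In a combined database, Kraken2 would push shared k-mers up to a common ancestor. Here they can look unique to one plant.

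How much leakage would we need? If roughly nine million reads are bacterial, about 0.1% of them could supply the plant's entire count, and about 1% could supply the entire eukaryotic total. Contaminating contigs matching an abundant gut bacterium could plausibly do the former. Every replicate meets the same references, so the error would repeat faithfully, and the other classifiers could share it.

Our denominator has another weakness, since it includes only reads resolved to species. Real eukaryotic reads assigned at higher ranks, or missed because we have only 379 genomes, drop out. In a real specimen, that loss could be substantial.

We therefore shouldn't report 10% of eukaryotic DNA, or even call the plant present yet. Both counts may be largely bacterial, and the true share cannot be recovered from them. We should reclassify against a combined database, including the host for real stool, or remove bacterial reads first. Then we check that the surviving plant reads spread across its nuclear genome, and report their share of classified eukaryotic reads. In this simulation, we can also settle the matter directly by tracing those 10,000 reads to their source genomes.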